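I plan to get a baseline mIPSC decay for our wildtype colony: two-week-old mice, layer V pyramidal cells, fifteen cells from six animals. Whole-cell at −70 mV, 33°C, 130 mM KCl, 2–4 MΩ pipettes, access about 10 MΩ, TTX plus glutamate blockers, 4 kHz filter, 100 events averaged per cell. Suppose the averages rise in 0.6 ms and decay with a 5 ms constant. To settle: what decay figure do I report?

Let's start with what the amplifier sees. With 130 mM KCl inside, chloride reverses near 0 mV, so at −70 mV we record large inward currents as GABA-A channels open and close. TTX removes spike-driven release, and the glutamate blockers remove the fast inward events that could contaminate the average. If there were no mIPSCs, we would have baseline noise, and a GABA-A antagonist should leave us with just that.

Now, could the recording itself be setting the decay? Access resistance and membrane capacitance form a low-pass filter. If we multiply 10 MΩ by a rough whole-cell capacitance of 100 pF, we get 1 ms, which looks uncomfortable. But much of that capacitance lies out in the dendrites and doesn't charge as one lump, and our rise time gives us a direct check. A simple filter has a 10–90% rise of about 2.2 time constants, so a 0.6 ms rise suggests an effective constant of roughly 0.3 ms or less. To distort a 5 ms tail seriously, we would need a constant of a few milliseconds, which would visibly slow the rise. The 4 kHz filter is faster still, and we have no second group whose access could differ.

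We might also wonder whether distant synapses broaden the average through dendritic filtering. Some will contribute, but they would slow the rise too, so our averages are probably dominated by well-clamped events near the soma.

So we report a decay constant of about 5 ms, as the mean of the per-cell fits with its spread, and apply no correction. Alongside it we give the fitting method, age, 33°C, −70 mV, high-chloride internal solution and access resistance, since the baseline belongs to those conditions.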